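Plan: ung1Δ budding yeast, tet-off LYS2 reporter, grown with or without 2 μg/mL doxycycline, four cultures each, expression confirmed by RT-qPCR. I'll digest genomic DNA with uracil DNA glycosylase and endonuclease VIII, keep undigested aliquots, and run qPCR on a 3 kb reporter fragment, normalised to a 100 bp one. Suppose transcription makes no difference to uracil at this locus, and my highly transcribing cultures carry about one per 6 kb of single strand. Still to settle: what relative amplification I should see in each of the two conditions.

Consider what happens to a uracil once it enters this DNA. Without Ung1, the cell has little means of removing it, so it persists through growth, harvesting and extraction, even if transcription changes during the spin. Your glycosylase then excises it and endonuclease VIII breaks that strand, which can no longer template the full amplicon. Each strand is a separate template, so your density per single strand applies directly, with no factor of two.

Could doxycycline itself change the uracil load? It would have to disturb the dUTP/dTTP balance appreciably: even a 20% change in density would only move the result from about 0.62 to 0.56 or 0.68. At 2 µg/mL, yeast generally grow normally, and the drug has no established direct action on that pathway. A shift of that size is unlikely, provided you harvest both conditions at a similar growth stage.

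The other thing that matters is whether uracil-containing strands amplify in the undigested aliquot. Taq reads through uracil, but many archaeal proofreading polymerases stall at it, and a master mix containing UNG would destroy those templates. Either would push the ratio towards one, so use a uracil-tolerant, UNG-free mix.

With complete digestion and roughly random placement, a 3 kb strand carries an average of 0.5 uracils, and the fraction with none is exp(−0.5), or 0.61. The 100 bp reference survives at about 0.98, giving a normalised value of about 0.62. You should therefore see about 0.62 for digested relative to undigested DNA both with and without doxycycline, equivalent to a delay of roughly 0.7 cycles at ideal efficiency. The ratio between the two conditions should be about 1, even though RT-qPCR shows a large difference in expression.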